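Blotting culture medium for ApoE is meant to tell you how much of this lipid carrier cells secrete. I read today that the antibody WUE-4 sees it poorly when it carries sialic acid sugars, possibly because they cover the recognition site. Removing them raises the signal with no more protein present.

My general note is that a probe counts only what it can reach. Now for this week's job.

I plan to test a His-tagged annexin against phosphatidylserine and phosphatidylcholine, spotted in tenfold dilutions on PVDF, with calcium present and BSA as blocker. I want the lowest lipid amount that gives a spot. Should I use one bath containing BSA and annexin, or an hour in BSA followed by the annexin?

My annexin corresponds to the antibody, the lipid head group to its site, and BSA to the sugars. Given an hour alone, BSA may bury the head groups, although that mechanism is unproven. Pre-blocking can certainly weaken or erase a spot, so I could underrate the binding or miss it altogether.

Unlike the sugars, this covering is something I add, so I can change when it arrives. I'll take the single bath. After drying the membrane for 45 minutes, I'll put it directly into fresh 3% BSA blocking buffer already containing 2 µg/mL annexin, and rock it for 1.5 hours at room temperature.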